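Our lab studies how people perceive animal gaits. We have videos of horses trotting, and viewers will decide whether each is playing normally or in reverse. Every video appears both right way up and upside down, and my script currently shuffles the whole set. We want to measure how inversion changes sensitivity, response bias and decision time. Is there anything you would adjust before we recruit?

Put the upright and upside-down horses in separate blocks with a break between them, and have half your viewers start with each. Within blocks, shuffle equal numbers of normal and reversed videos. With your present script, a horse standing the right way up may invite the answer "normal", and constant flipping may slow inverted trials, creating bias and timing differences. A real sensitivity difference should survive blocking. This advice extends from faces and is untested for gaits, so check it by randomly assigning additional viewers to the shuffled version and comparing inversion effects.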